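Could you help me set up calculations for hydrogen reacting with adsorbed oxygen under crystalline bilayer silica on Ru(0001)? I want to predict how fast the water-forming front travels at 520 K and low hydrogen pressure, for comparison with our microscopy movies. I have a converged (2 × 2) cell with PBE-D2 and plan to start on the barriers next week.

Most people would choose one relaxation setting for the silica, but that buries an assumption worth orders of magnitude in rate constants. In your system, holding the film laterally raises the OH + H barrier by roughly 0.7 eV, speeds water escape greatly and hydrogen entry modestly, and barely affects OH formation.

Run paired nudged elastic bands for OH + H and for hydrogen and water crossing each layer. Free the film in one, and in the other fix its atoms' x and y at the unreacted optimum, leaving z free. One treatment suffices for OH formation.

Use the entry path's summit for adsorption and desorption, merge the escape barriers into an effective rate constant, and solve both kinetic models, checking for trapped water. Pay most attention to hydrogen entry. It affects front speed at low pressure, whereas water formation and escape don't, provided they outpace OH formation.

If the speeds nearly agree, keep one treatment and quote the barrier spread. If the difference changes your reading of the movies, complete and publish both pathways.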